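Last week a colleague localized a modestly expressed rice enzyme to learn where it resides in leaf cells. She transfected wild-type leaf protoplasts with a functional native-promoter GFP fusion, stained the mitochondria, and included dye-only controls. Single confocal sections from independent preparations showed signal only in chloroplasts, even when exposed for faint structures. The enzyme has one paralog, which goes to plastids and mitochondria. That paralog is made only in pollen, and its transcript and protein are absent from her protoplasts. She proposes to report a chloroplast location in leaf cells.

Report the chloroplast location as proposed, without adding another genetic background. Wild-type images can give an incomplete list when a weakly expressed protein shares its cells with a more abundant paralog that does the same job, particularly if the paralog occupies an extra compartment. In those circumstances, one would compare the native-promoter fusion in wild type and the paralog's knockout, with a strong-promoter fusion as a further test.

The dual-targeted relative makes this case look similar, but it is confined to pollen. The cells she imaged contain none of it, so it cannot be affecting what she sees. Making a rice knockout would take months and would remove a protein that is already missing from her material.

Her routine design suits the question. The fusion is functional, the dye-only cells establish background, and single sections avoid the false overlap that projections can produce. She should give the fraction of positive cells in each preparation and state that the native-promoter fusion was detected only in chloroplasts of wild-type leaf protoplasts.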